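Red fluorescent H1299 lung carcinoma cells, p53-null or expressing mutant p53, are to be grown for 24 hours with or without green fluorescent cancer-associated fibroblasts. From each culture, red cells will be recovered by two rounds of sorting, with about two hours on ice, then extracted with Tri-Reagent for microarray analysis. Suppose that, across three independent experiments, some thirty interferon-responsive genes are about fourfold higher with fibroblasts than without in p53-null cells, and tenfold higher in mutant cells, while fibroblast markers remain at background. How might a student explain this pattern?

Let's draw four boxes: null and mutant cells, each with and without fibroblasts. We have a coordinated interferon programme rising in both backgrounds, and the rise is about 2.5 times greater with mutant p53. Before explaining it, we should ask whether recovering the cells could have produced it.

Could two sorts and two hours on ice switch these genes on? Handling can induce transcripts, but cells from all four boxes go through it, so shared effects largely cancel. Transcription is also very slow on ice, and handling typically affects immediate-early and heat-shock genes such as FOS, JUN and HSPA1A. We would need it to induce thirty interferon genes severalfold, selectively in co-cultured cells, and more strongly in the mutant. That is unlikely compared with 24 hours of signalling at 37 °C.

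Could we be measuring RNA from stray fibroblasts? Two rounds of sorting should leave very few, and enough contamination to drive this pattern should also lift the abundant fibroblast markers. Those remain at background, so we can assign the signal to the carcinoma cells.

Our student can therefore propose that co-culture triggers interferon signalling in the carcinoma cells, and that mutant p53 enhances this response. The likeliest route is that the encounter prompts release of type I interferon, plausibly interferon beta from the fibroblasts, which acts through its receptor and JAK-STAT signalling. Because null cells respond, p53 is not required. Because the comparison is mutant against null, the extra induction suggests a gain of function. Mutant cells might provoke more interferon release or respond more strongly to it, and we should check their monoculture values to see whether a lower baseline contributes to the larger ratio. The arrays do not identify the producing cell, but measuring interferon beta transcripts in each sorted population and blocking the receptor would test the proposed route.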